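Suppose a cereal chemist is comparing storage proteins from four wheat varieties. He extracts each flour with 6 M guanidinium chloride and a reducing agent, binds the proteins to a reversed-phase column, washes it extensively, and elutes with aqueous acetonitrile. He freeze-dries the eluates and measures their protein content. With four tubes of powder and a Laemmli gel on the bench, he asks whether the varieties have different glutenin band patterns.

Most of you would dissolve the powders in sample buffer and run an ordinary gel, and you would be right.

The extraction solvent may have made a few of you hesitate. When molar guanidinium is still in a sample at loading, it precipitates dodecyl sulfate and spoils stacking. In that case you would bring all samples to about 3 M, run at 80 V until the precipitate appeared and the dye reached into the stacker, and stop the current to rinse the wells and put in new buffer.

But follow the salt through his preparation. The proteins stayed on the column while the guanidinium left in the flow-through and washes. His powders therefore give him no reason to adjust salt or interrupt the run.

He dissolves each one at the same protein concentration in reducing 1× Laemmli buffer, heats for five minutes, and loads equal amounts next to a ladder. He lets the dye travel to the bottom, stains with Coomassie, and compares the positions of the bands across the four varieties.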